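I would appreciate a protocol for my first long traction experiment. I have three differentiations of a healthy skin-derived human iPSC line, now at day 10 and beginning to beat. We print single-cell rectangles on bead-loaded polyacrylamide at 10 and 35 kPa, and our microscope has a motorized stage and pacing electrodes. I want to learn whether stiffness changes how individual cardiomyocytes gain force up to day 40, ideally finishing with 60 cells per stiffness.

Plan to purify in lactate and keep feeding it until the end. It is tempting to treat purification as starvation and restore glucose, which does give somewhat larger, stronger cells on day 20. Over the following weeks, though, they tend to weaken and die sooner, particularly at 35 kPa. You could mistake that for an effect of stiffness alone.

1. Around day 12, begin four days of purification in glucose-free RPMI 1640 supplemented with glutamine, B27 containing insulin and 4 mM sodium DL-lactate.
2. Continue with this medium when purification ends. No glucose recovery is needed.
3. Around day 17, replate onto the gels in the same medium plus 5 µM Y-27632 and 5% KnockOut Serum Replacement. Withdraw both additives after 24 hours.
4. Feed at two-day intervals through day 40.
5. Divide your target by expected retention to decide how many positions to save. About a third may remain at 10 kPa, so choose around 180. You will need more at 35 kPa, with the number set by a pilot.
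6. Record those cells on days 20, 30 and 40 under 1 Hz pacing. Verify that they follow it, because cells on stiff gels often beat faster.
7. Divide each cell's force by its own day 20 force and summarize with geometric means, since forces are roughly lognormal. Show retention alongside, because the loss of weak cells can look like maturation.

This advice rests on one healthy line, and results elsewhere are mixed. Check it by carrying some glucose-fed gels from each differentiation to day 40 at both stiffnesses. Stopping that check early could select the wrong medium. If you later move to disease lines, especially ones with mitochondrial defects, confirm that they tolerate lactate. Fatty acid maturation media would also need their own pilot against it.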